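To find Mycoplasma carriers in wild geese, swab the cloaca

In apparently healthy wild geese, throat swabs miss nearly all the Mycoplasma carriers that cloacal swabs detect. With the same genus-level PCR, most birds test positive at the cloaca and almost none at the throat. A throat-only survey therefore makes common carriage look rare. Be alert whenever you plan to estimate carriage, or declare animals free of it, from one sampling site chosen because you think of the organism as respiratory.

The likely explanation is that goose mycoplasmas live mainly in the cloaca and reproductive tract. Throat swabs from shot birds could also collect too little material or carry PCR inhibitors, though that is unlikely to explain the whole gap.

If you take one swab per bird, take it from the cloaca. Adding a throat swab finds few or no extra carriers. A workable way to test the swabs is to screen them with a genus-specific 16S rRNA PCR. Report the result as detected carriage, because how many carriers escape both swabs is unknown.

The cloacal advantage holds in greater white-fronted and taiga bean geese swabbed after hunting. It is uncertain in greylags, and whether it extends to live birds or to other species, regions and seasons is unknown. In those settings, do not assume that either site alone is adequate.

Instead, swab both sites in your first 15–20 birds, run the genus PCR with the usual controls, and count the birds positive at only one site. If the cloaca finds carriers and the throat adds few or none, continue with cloacal swabs alone. Otherwise, keep sampling both.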